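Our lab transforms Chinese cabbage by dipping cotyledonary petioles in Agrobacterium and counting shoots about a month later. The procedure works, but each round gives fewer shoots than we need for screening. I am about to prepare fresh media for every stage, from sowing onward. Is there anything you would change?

Put 50 µM tenoxicam in the germination medium and nowhere else. Infection suppresses regeneration, and seedlings raised on this immunity-dampening drug can give over a third more shoots afterwards. Supplying it during co-cultivation or shoot induction is the obvious move, but does not appear to help. Support for the treatment is limited, so run a solvent control alongside it.

Infected tissue also needs more auxin than a recipe developed on clean explants may provide. Keep cytokinin fixed, try your usual NAA and several higher concentrations on inoculated petioles, and adopt the most productive.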